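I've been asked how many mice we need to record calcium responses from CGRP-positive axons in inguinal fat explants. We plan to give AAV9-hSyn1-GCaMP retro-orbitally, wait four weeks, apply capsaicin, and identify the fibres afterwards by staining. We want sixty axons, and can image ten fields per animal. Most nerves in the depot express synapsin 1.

Any number I give rests on a yield inferred from where a native protein occurs. An engineered tool may reach only some of those cells, leaving whole subtypes out of the data. The fly driver named for the peptide sNPF is like that: it seldom labels clock neurons reported to contain the peptide, possibly because some regulation is missing, so experiments sized from peptide maps fall far short.

Synapsin staining is my peptide map. I could budget too few mice, or mistake fibres lacking the sensor for fibres that don't respond.

Systemic AAV9-hSyn1 can in fact miss both CGRP-positive and tyrosine hydroxylase-positive axons in this fat. Even anti-GFP doesn't bring them up, and the cause is unknown. Results elsewhere are mixed, so I'll measure coverage before committing to numbers. I'll pilot AAV9-EF1α at 1e12 vector genomes, since EF1α reaches both classes with less non-neuronal expression than CAG. If glowing adipocytes obscure the recordings, I'll use a Cre-dependent version in Nav1.8-Cre mice. After four weeks I'll counterstain, count usable sensor-bearing CGRP axons per mouse, and size the cohort from that yield, keeping the animal as the replicate.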